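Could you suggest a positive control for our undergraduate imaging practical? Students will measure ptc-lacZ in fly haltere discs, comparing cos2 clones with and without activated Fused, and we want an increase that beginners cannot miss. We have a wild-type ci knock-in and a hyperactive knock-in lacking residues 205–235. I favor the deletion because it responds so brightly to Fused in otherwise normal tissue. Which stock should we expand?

Expand the wild type. Your deletion removes the Fused site S218. Without Cos2, activated Fused strongly stimulates Ci with intact sites, but variants missing a cluster stay flat or often fall, even hyperactive ones that respond well with Cos2. Your students could therefore see dimmer clones. The evidence is limited and comes from wing discs, so pilot both stocks in halteres, with and without Cos2. Divide clone intensity by wild-type border intensity from the same experiment, subtract the value without added Fused, and test for change in either direction.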